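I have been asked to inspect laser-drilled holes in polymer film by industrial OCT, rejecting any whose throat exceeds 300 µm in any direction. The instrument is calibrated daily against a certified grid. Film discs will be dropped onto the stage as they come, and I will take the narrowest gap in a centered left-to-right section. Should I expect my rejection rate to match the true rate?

Scale error is the usual suspect, but the daily calibration covers that.

My scan direction is tied to the instrument, while the specimens can face anywhere. A line across an elongated opening can equal its greatest width or fall below it, but cannot exceed it. If these throats are oval, I should expect too few rejections, with slightly oversized holes passing.

Eye clinics meet this with macular holes, whose proper diameter is the narrowest gap in the widest meridian. That meridian is usually off-horizontal, so standard horizontal scans read about 13% low and put borderline holes in too small a group. I cannot borrow that percentage, since drilled holes may be much rounder.

I will first take about 24 centered radial sections through each of a sample of holes, find the widest meridian, and measure its throat. Then I will divide the perpendicular throat by that value. Ratios near one would justify my single section. Otherwise, I will judge every hole on its widest meridian.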